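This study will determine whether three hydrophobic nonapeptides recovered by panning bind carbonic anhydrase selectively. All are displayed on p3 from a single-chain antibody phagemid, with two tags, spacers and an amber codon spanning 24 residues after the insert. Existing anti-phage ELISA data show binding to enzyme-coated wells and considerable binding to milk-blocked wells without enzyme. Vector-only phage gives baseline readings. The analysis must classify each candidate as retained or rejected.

Trying extra blockers is the customary first move, but it still tests the same fusion. Peptide and long linker may jointly cause background, even with clean vector controls. We will therefore reclone each candidate as signal peptide, peptide, three alanines and p3 before rejecting any. Both formats, with their respective peptide-free controls, will be serially diluted from equal virion concentrations onto enzyme and blocker-only wells. Candidates that lose background but preserve target binding will be retained. Remaining background will prompt plastic and blocker tests. Because this spacer has little prior validation, we will lengthen it if target binding disappears.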